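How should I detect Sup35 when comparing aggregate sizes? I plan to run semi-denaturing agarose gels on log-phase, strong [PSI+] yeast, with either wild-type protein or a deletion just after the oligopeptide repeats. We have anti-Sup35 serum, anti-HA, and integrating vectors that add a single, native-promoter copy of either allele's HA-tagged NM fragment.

Best answer: One of your options puts the label inside the working structure while cells grow. Such labels can alter what they report, controls included. MitoTracker Red, for instance, can make plant mitochondria look longer in every stained sample.

Your equivalent is NM, which joins the aggregates. This deletion slightly enlarges them, but the fragment can erase the shift, possibly by attracting chaperones, so you would wrongly call the region dispensable.

Single copy, native promoter and matching mutation don't prevent this. Use the serum first, on fragment-free strains at matched protein levels. If you later need HA, put it between the M and C domains of full-length Sup35 with the matching allele. Run tagged and untagged pairs together, and accept the tag only if the shift keeps its direction and approximate size.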